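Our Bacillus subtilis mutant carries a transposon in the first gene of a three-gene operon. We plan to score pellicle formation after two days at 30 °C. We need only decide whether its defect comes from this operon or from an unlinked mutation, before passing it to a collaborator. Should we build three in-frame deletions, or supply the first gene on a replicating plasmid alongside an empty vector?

Best answer. Your plasmid will match the damaged locus, and matching sequences can recombine, so a rescue may restore more than was supplied. A single-gene plasmid can switch silenced downstream genes back on, probably through a crossover, even in every clone. That misleads anyone who uses rescue to pick out one gene from its neighbours.

You, however, are asking about the whole operon. Whether the plasmid supplies the missing protein, restarts the later genes or repairs the insertion, it is correcting this locus. None of those events mends an unlinked mutation.

Use the plasmid, and compare pellicles with the wild type and empty-vector control as usual. This question needs no downstream assays or junction PCR. Failure to rescue would be inconclusive, but if pellicles return, tell your collaborator that the defect lies in this operon.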